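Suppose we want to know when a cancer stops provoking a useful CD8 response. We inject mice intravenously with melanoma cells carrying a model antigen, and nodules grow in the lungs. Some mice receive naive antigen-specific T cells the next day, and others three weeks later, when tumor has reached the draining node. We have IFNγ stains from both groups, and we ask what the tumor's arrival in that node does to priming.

Notice that we changed two things: invasion and time since injection. The strong next-day response is probably an artifact, perhaps because dying injected cells stimulate antigen-presenting cells. Call that group your positive control.

The group you really need gets its T cells about a week after seeding, before invasion. Add tumor-free mice and a stable, noninvasive line, and keep the interval from transfer to harvest the same throughout. Check nodes for a tumor transcript by quantitative PCR at both ends of that interval. Stain for CD69 at 24 hours. In parallel mice, on the fifth day, measure dye dilution and stain for IFNγ after five hours with peptide.

What should you expect? Even small nodules deliver enough antigen to a clean node to raise CD69 and drive division, yet few of those cells make IFNγ. The stable line should look much the same. That is incomplete differentiation, and it needs neither invasion nor progressive growth.

Laboratories disagree on how widely this holds, so run that middle group in your own model before believing it.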